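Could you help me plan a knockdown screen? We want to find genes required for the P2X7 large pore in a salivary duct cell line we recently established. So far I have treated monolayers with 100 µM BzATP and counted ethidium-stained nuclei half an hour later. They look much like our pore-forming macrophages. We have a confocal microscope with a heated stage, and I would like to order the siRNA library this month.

A screen launched now could label genes as pore components in cells that never open that pore. Ethidium is small, and cells can match your macrophages in stained fraction while excluding larger dyes. Settle this before ordering.

1. Most importantly, test TO-PRO-3 as well as ethidium. Use parallel wells of duct cells and macrophages, each with vehicle, BzATP, and BzATP plus a selective P2X7 antagonist.
2. Verify receptor activation through a calcium response that needs extracellular calcium and falls with the antagonist.
3. Capture images every few seconds for your full half hour, at 37°C with pH controlled. Excite ethidium at 543 nm and collect near 605 nm. For TO-PRO-3, use 633 and 661 nm.
4. Put each dye's cutoff three standard deviations above its vehicle mean. Discard shedding cells, which can stain without a pore. Compare positive percentages and first uptake times, since your endpoint could hide a lag.
5. Watch for blebbing, then assess caspase-3 activation and viability at about 20 hours.
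6. If both dyes enter and the antagonist suppresses them, go ahead. Ethidium alone will then serve for the screen. If even the macrophages exclude TO-PRO-3, fix the assay.
7. If only the duct cells exclude it, try longer or stronger stimulation. Continued exclusion means ethidium permeability with no detectable large pore under those conditions, and your screen needs a different model.
8. To explore a mismatch, look for truncated P2X7 by splice-junction PCR and with an antibody that does not need the C-terminus. Retest differentiated cultures too, as their permeability may differ.

The evidence for this mismatch is limited to one epithelial line, the link to truncated receptors is only a correlation, and ethidium's route is unknown, so let your own wells decide. Because the dyes also differ in charge, avoid quoting an exact size limit.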